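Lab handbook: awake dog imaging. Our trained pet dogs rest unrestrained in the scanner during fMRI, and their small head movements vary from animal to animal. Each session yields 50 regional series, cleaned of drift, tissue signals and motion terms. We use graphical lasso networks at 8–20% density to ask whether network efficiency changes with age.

1. Regress each series on the global signal plus an intercept, then fit networks to the residuals. In humans, this reduces motion dependence, which graphical lasso alone retains at about 5–25% density and largely loses above that.
2. Do not substitute an extra global node. Despite appearing equivalent, it leaves motion relationships unchanged.
3. Keep a version without global regression, because removal can distort age differences.
4. Correlate efficiency with mean framewise displacement in both versions, and compare them by paired bootstrap over dogs. The evidence is thin and human, so confirm the benefit here.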